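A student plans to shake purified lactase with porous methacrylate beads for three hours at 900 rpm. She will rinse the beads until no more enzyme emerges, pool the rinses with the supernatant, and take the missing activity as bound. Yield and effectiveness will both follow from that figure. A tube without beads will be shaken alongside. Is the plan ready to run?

Free enzyme trapped in the pores is the obvious worry, but the pooled rinses account for it. The weaker point is that an entire loss is credited to one process. Any other contributor then inflates the estimate, especially when the process of interest is small. Anatomists meet this when they judge brain-alignment software against an expert's landmarks: the mismatch includes the expert's own mistakes, yet the software is blamed for all of it.

Here the second contributor would be inactivation. Agitation with a carrier can inactivate enzyme that remains dissolved, which a tube without beads cannot reveal. With glycosyltransferases on cellulose, this can roughly double the apparent yield and halve the apparent effectiveness. For lactase on beads it is only a suspicion, but the plan needs a protein balance.

Measure total protein (P) and activity (A) before loading and in the pooled liquid afterward, blanking the protein assay with buffer shaken with beads. A fall in A/P beyond replicate error indicates inactivation in solution. Check that nothing has precipitated, and report yield as (P₀ − P₁)/P₀. For effectiveness, divide the rinsed beads' measured activity by (P₀ − P₁) × A₀/P₀.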